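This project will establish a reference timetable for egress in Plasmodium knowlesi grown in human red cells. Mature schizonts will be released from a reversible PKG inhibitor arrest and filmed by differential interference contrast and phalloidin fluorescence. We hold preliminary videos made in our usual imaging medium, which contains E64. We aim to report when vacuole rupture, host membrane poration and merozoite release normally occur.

All reference timings and the recording window will come from new videos made without E64. In P. falciparum, E64 can roughly double the time from washout to vacuole rupture and poration, although both still occur. Our preliminary videos may therefore run late, and we will neither pool nor rescale them.

Arrest duration will be constant. Time zero will be washout into 37°C medium, and filming will begin at four minutes. A pilot will run to 30 minutes, or longer if ruptures continue, and will set the final window.

We will report each event's median and spread by experiment, together with the fraction never rupturing. Cells already ruptured will be retained as events at or before the first frame. Where poration is unresolved, host rupture will provide its upper bound.

Findings on the delay are mixed across laboratories and may not transfer between species. The analyst should therefore check it by comparing vacuole rupture times with those from a separate E64 arm of each preparation. That arm will also show whether poration occurs when host rupture is blocked.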